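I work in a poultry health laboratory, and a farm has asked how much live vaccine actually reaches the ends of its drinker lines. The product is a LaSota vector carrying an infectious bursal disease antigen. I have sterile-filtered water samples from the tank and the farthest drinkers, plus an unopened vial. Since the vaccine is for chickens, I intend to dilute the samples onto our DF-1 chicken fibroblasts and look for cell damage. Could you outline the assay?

Change the cells to adherent Vero in glutamine-supplemented, serum-free VP-SFM. Chicken origin does not ensure visible infection, and DF-1 can look normal after a week with LaSota. You could then blame the drinker lines for a loss that never happened. HEK293 is a risky substitute because it may show just a few rounded cells, even if a GFP version reads well there.

Begin with the unopened vial. Titrate it on triplicate plates in Vero and any alternative cells and media, and keep the combination giving clear, early damage, the highest titer and healthy mocks. The evidence favoring Vero is narrow and does not separate cell from medium effects, so this check matters for your product. A coefficient of variation near 35% is ordinary.

For the assay, plate 15,000 cells per well in 100 µL. A day later, exchange the medium for 100 µL of tenfold dilutions with 1 µg/mL TPCK-trypsin, using eight wells each. Give mocks the same trypsin, and include vaccine-free farm water to reveal toxicity. Use the vial, filtered like your samples, as the positive control.

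Keep the plates at 37°C and examine them on days 4 and 7. Count wells with clusters of rounded cells or a broken monolayer that the mocks lack.

Then use log10(TCID50/mL) = x + d(S − 0.5) − log10(V). Take x as the log10 reciprocal of the last dilution with every well positive, d as the log10 dilution factor, S as the summed positive fractions starting with that dilution, and V as the inoculum in mL.

To verify your final calls, add 100 µL of Alamar blue diluted 1:10 in PBS, wait four hours, and calculate absorbance at 570 nm minus that at 600 nm. Infected wells remain blue and should fall below a cutoff set under all mocks.

These titers measure live vector. Confirming the bursal antigen takes a separate, specific test.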